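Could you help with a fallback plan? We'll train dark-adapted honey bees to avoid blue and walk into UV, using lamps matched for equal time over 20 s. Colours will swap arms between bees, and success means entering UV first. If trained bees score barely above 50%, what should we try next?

A side preference is the usual suspect, but swapping arms takes care of that.

Look instead at your match, which rolls two responses into one figure. A marked effect in either can get buried that way, just as the genetic signal of a regulator in one cell type disappears among variants from a whole tissue.

Your two responses are going in and staying in. Bees stay longer in UV, which is probably why matching on time dims it until only about a third go there first. Your 50% could thus be a real gain that you would discard as failure.

Before training harder, measure first choices in untrained controls, and plot both groups' positions every second. Give controls identical light exposure, since four 10 s presentations alone can lower preference for a colour. Test learning against their score. For later runs, vary the intensity ratio until first entries split evenly, and check that this holds in a new batch.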